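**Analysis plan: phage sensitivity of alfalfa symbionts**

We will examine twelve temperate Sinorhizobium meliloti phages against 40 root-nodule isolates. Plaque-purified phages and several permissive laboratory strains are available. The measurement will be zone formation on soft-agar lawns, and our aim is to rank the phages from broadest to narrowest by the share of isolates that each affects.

The natural first move is to make one lysate per phage and rank the zone counts. In temperate Vibrio anguillarum phages, however, those counts can differ severalfold with the strain used to make the lysate, even between purified stocks of identical sequence. Our ranking could likewise depend on the strains we choose for growth.

We will therefore start by amplifying one phage on two permissive strains, whether or not their annotated defence genes match. Both stocks will be set to 10^9 PFU/mL and applied as 10 μL drops to triplicate lawns. Each stock's breadth will be the number of isolates with clear or turbid zones divided by 40. Dilution series will identify which zones resolve into plaques, and the remainder will be listed as inhibition. Zones shared with uninfected host lysates will be flagged as unattributed.

A discrepancy will trigger sequencing, gradient purification with retesting, an exchange of hosts, and paired stocks for the other eleven phages. Otherwise, we will add second stocks where little work is involved. We will rank stocks, each identified by both phage and host.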